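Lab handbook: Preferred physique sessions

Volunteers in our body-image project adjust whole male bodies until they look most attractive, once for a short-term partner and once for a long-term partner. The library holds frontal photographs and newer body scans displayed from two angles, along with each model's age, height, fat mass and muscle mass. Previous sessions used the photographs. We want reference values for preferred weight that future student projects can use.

This library contains two stimulus formats, and each needs its own reference value. With young men's faces, front plus half-profile 3D views draw settings roughly one and a half BMI units above frontal photographs, which can erase an apparent preference for slimming. That estimate comes from one laboratory and a few white faces, so bodies require fresh measurement.

1. Base predictions on sessions with the same format, even if the volunteers differed. For faces, changing raters or the people behind the transform matters far less than changing the presentation.

2. Make separate fat and muscle continua, because BMI mixes the two. Rank models on each component, controlling for age, height and the other component, and average about ten at each extreme. Apply new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype). Start with fifteen steps across ±4 units.

3. Have the same volunteers adjust the same models in both formats, in randomized blocks. Average their scan-minus-photograph differences. This is the essential calibration, since it shows how far the old values would mislead a project using scans. Add front-only scans if you need to distinguish viewpoint from rendering.

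4. Compare each format's mean with the starting BMI before combining anything. A pooled preference for leanness may come wholly from photographs.

5. Calculate short-term minus long-term settings within each format, then test the interaction with format. A psychological contrast can hold steady while absolute settings move.

6. Investigate means near the slider's center, because indifferent responding also lands there. Inspect individual trials, confirm that the changes are visible, or shift the range and see whether the chosen BMI holds.

Label every reference value with its format and views. Neither format is known to reflect real-life preferences better.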